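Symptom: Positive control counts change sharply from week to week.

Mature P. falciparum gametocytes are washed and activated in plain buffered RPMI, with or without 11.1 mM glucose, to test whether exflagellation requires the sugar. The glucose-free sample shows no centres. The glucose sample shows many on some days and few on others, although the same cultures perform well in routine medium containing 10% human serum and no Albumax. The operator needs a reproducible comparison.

Cause: Serum supplies both glucose and, apparently, an unidentified component that keeps exflagellation consistent. Plain RPMI lacks that support, however much glucose you add. A very small amount of serum can provide it while contributing negligible sugar.

Remedy: Include 0.1% human serum (50 µL per 50 mL) in both arms. Use these media for three brief, equally timed washes at 37°C and for activation at room temperature with 100 µM xanthurenic acid. Count centres after 20 minutes, excluding cells that have only rounded up.

Do not return the test arms to 10% serum. Multiplying the serum fraction by about 5 mM gives 500 µM glucose at 10%, which saturates the response. The 5 µM supplied at 0.1% is well short of the roughly 100 µM needed for half-maximal activity.

Verification: This level has been established for only one laboratory strain. Test serum dilutions from 10% to 0.1%, plus zero, in at least three independent cultures. Accept a level that consistently equals routine medium when glucose is added and yields no centres when it is withheld. Repeat for each new serum pool.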